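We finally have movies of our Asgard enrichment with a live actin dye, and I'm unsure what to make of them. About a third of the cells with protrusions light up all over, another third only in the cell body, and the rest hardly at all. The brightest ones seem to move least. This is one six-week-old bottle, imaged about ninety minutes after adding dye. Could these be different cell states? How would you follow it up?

They could be, but my first bet is uneven dye uptake, with the dye slowing the cells that take up most. Many live actin probes stabilise filaments. Another strong possibility is that damaged or dying cells, likely present at six weeks, both admit more dye and move less. Body-only staining may just mean that thin protrusions fall below detection or haven't finished labelling at ninety minutes.

Check which dye you have, too. SiR-actin and FastAct_X barely stain Lokiarchaeum ossiferum, while original FastAct at 1:1,000 for at least three hours labels bodies and moving protrusions. I'd start there, though other Asgard lineages may differ. FastAct can itself slow protrusion growth, so take native rates from unstained cells.

The most useful experiment is to follow the same cells before and after staining. Record ten to fifteen minutes in DIC, add dye in anoxic medium, then take a fluorescence image every fifteen minutes for at least three hours, with short DIC movies between. Cells that brighten and then slow suggest a dye effect, while those already still that stain immediately were probably damaged. If body-only cells fill in, you were seeing loading kinetics. If you can't add dye on the stage, use parallel sealed chambers.

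Alongside, compare your current dose with a third, a tenth and DMSO alone. Check previously unilluminated fields at the end for light damage, and see whether still cells cluster near the seal, which suggests oxygen leakage. Use the lowest dose that shows moving protrusions, and note any slowing against the control. A dead-cell stain such as SYTOX Green can flag leaky cells, once checked against a killed sample.

In your existing movies, plot background-subtracted body intensity against speed and protrusion turnover, since your three classes may be a continuum. Also check that the dark protrusions are in focus.

I'd start believing in cell states if the patterns persist at that dose after labelling plateaus, and their proportions track growth phase across about three independent bottles. Then immunostain actin in cells that never saw the dye, and use FISH to confirm that all three classes are your Asgard organism. Similar patterns with the antibody would be good evidence for real differences, whereas uniform staining would point back to the probe.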